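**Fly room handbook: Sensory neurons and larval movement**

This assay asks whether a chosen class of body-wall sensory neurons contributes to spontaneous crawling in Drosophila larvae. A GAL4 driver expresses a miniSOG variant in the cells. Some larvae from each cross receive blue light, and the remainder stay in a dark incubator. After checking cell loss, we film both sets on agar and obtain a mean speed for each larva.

Establish that the incubator larvae crawl normally before using them as the reference. In worm touch neurons, miniSOG can impair locomotion without light. If that happens here, treated and untreated larvae could match even though the neurons matter. The worm evidence is mixed and does not establish what happens in flies, so test each cross.

1. **Find conditions that expose slowing.** Worms need to be undisturbed hermaphrodites on food, but larvae need their own validation with a known slow strain. Fix age, substrate, temperature, and settling time, and exclude vibration and stray light.

2. **Raise background-matched larvae without the transgenes.** Record carriers and noncarriers, both illuminated and dark. Driver-only and UAS-only larvae help identify insertion effects.

3. **Examine dark carriers minus dark noncarriers first.** This speed difference matters most, because neither extra larvae nor verified cell loss can repair an impaired reference. Measure crawling itself, since an animal that reacts to prodding may still move poorly.

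4. **Separate light from ablation.** The light effect is illuminated noncarriers minus dark noncarriers. The added ablation effect is illuminated carriers minus dark carriers, minus the light effect. Account for plate and day in all confidence intervals, as batches vary.

5. **Decide what a null supports.** With slow dark carriers, it leaves the question unanswered. Their slowness does not prove a neuronal role either, because background or insertion could explain it. Try another insertion or weaker expression. When both carrier groups match noncarriers and the slow strain is detected, the null carries weight.

6. **Cross-check by acute silencing.** Express ACR1, feed retinal, and compare green light (about 520 nm) with red (630 nm). Larvae react to light themselves, so include animals lacking retinal and animals lacking expression. Measure this stock's baseline as well, since it also carries a foreign protein.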